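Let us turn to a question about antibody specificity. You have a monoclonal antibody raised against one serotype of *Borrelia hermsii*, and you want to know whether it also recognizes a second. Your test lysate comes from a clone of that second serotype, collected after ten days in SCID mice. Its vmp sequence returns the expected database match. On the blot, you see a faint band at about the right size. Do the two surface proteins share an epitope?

Check the lysate's source culture for other serotypes before claiming a shared epitope. These bacteria switch spontaneously, even without antibodies, and by day 10 you should expect mixtures. Your faint band could come from a switched minority that a database match overlooks. Look for overlapping sequence peaks and for restriction fragments absent from the inoculum. Then repeat the blot with recombinant Vmp or an earlier, typed harvest. You might try day 3, but support for that day comes from immunocompetent animals, so verify it with serial SCID samples.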